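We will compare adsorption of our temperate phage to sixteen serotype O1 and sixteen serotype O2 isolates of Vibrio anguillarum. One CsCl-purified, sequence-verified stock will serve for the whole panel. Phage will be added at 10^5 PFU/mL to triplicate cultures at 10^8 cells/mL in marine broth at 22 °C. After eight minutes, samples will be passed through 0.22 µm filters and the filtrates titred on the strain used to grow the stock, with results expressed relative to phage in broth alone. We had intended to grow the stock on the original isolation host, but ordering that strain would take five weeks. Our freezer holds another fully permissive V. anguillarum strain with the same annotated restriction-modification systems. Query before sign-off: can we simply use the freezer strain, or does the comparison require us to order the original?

What I will count is particles that pass the filter and form plaques on the freezer strain, so the choice of host matters if it distorts that count differently for O1 and O2. Host methylation is my first thought, since matching annotations don't guarantee matching activity. But restriction acts after adsorption, and a phage that binds a test cell leaves the filtrate whatever happens to its DNA. The unbound ones are plated on the strain that made them, and plating efficiency cancels against the broth control.

Could the new host change the stock itself? It might select a tail variant or contribute a resident prophage. Sequence verification should reveal either at substantial abundance, and a lysogen is normally immune to its own phage, so that contaminant shouldn't plaque. CsCl purification removes most receptor-bearing debris, and all 32 isolates meet the same preparation. None of this argues for waiting five weeks.

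I also need to consider plaques that don't come from unadsorbed input. Progeny are very unlikely within eight minutes at 22 °C. The test isolates, though, may already be shedding their own phages. With 10^8 cells and only 10^5 added PFU per mL, one plaque-forming particle per thousand cells would equal my entire input and make good adsorption look poor. Prophage carriage could follow serotype, and phage in broth alone wouldn't reveal it. I don't know that any such phage would plate on this lawn, and the original host would carry the same risk, so this calls for a cheap control whichever strain I choose.

I'm confident the comparison doesn't require the original. I'll grow and titre the stock on the freezer strain, and plate a filtrate of each isolate without added phage on that same lawn.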